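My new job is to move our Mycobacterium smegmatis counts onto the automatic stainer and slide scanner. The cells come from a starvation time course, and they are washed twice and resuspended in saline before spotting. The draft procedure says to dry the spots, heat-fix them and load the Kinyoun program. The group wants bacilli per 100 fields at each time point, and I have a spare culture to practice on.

The scanner can count only what survives the rinses, and heat won't keep these cells attached reliably. Adding albumin sounds sufficient, but it holds poorly until it has also had UV-C. Since washing removes the medium's protein, I need to supply both.

I'll try 0.5% bovine serum albumin in the suspension, dry 40 µL per 1 cm spot, and heat for 2 hours at 65°C. Next, the slides go into our crosslinker, face up with nothing covering them. The starting dose is 2.1 J/cm², and seconds equal 1,000 times that dose divided by irradiance in mW/cm². At 3.5 that means 10 minutes, and if ours delivers 5, it means 7.

I can't assume this carries over to washed cells and machine rinsing. I'll use the spare culture for triplicates at several exposures, each with a twin under dark paper, then count them blind and take the shortest exposure leaving abundant, clearly stained rods. Thin, starved samples need their own check because UV may dim the stain. Cell-free albumin spots will show whether the scanner mistakes red background for bacilli.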